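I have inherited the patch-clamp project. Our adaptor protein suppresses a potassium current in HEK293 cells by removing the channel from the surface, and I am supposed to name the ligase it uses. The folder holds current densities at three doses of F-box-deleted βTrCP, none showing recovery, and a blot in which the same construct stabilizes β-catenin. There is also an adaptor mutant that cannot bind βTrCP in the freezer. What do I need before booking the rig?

I need knockout cells. This construct can miss a βTrCP-dependent target at every dose while rescuing a control, though nobody knows how often. I'll knock out βTrCP1 and βTrCP2 together, sequence every allele, and restore each separately, since they may not be interchangeable. In each line I'll divide current density without adaptor by current density with it. Dependence predicts a ratio that falls toward one and recovers with the relevant paralog. The gap between wild-type and mutant adaptor should likewise vanish and return. If it persists, I'll check whether the mutation also disrupts binding to another partner.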